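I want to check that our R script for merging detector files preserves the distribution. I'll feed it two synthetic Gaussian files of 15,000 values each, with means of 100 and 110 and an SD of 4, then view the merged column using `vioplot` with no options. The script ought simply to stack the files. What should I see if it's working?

Your check puts a second operation between the script and your eyes, namely density estimation. That replaces each value with a little mound, and if the mounds are broad, closely spaced peaks run together. A feature can then be present in the numbers and absent from the display.

Your inputs are 2.5 SD apart, enough for two true modes. Nevertheless, expect one bulge: default `vioplot` tends to miss that separation even at 30,000 points, probably because its smoothing is too broad. You might decide that the script had averaged or recentred the files, and hunt for a nonexistent bug.

Don't take that bulge to mean that the output is unimodal. View it with `DataVisualizations::MDplot` or `geom_violin`, which should show two peaks, and run `diptest::dip.test`, which will usually give a small p-value here. Put the directly concatenated inputs through the same functions as a reference. A working script should give matching results.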